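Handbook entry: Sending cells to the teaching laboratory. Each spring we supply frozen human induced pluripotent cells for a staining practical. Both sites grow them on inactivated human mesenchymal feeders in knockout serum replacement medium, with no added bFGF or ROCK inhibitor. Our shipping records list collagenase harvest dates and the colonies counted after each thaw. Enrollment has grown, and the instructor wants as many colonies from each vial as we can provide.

1. Use cultures kept off added bFGF for several passages, since this procedure applies to adapted cells.
2. Rinse with PBS, add 1 ml of Accutase per well of a six-well plate, and incubate at 37°C until colonies disperse readily. Pipette to single cells. Preserving clumps is customary, but on these feeders it can yield fewer colonies, probably because a well supplies far fewer clumps than cells.
3. Dilute with about 4 ml of medium, strain to remove aggregates, count, and spin at about 200 × g for five minutes.
4. Freeze one well per vial by our DMSO procedure, so yields remain comparable.
5. Tell the recipient to thaw onto fresh mesenchymal feeders and omit bFGF throughout, because it suppresses recovery here.
6. Pilot both harvests before shipping, since the evidence is limited. Thaw each into triplicate wells, count undifferentiated, alkaline phosphatase-positive colonies around day 12, and divide the mean by the fraction of a harvested well seeded in each.
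7. Check pluripotency markers and karyotype, because single-cell handling can select abnormal clones.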